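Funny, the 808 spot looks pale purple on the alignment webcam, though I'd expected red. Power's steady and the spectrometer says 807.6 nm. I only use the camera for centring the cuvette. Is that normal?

Yes, that's normal. The camera's red, green and blue filters all leak near-infrared light, so 808 nm often comes out pale purple. It's fine for centring the cuvette. If the spot blooms, turn down the exposure to see its centre more easily.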